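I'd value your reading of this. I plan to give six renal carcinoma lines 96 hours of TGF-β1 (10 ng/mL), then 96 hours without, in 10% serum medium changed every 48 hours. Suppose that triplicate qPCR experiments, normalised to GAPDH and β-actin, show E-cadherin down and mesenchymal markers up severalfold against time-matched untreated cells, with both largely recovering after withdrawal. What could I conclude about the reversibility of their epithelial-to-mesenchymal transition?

Let's follow the signal from the dish to the final ratio. We start with cytokine, some of which stays bound to cells and matrix after withdrawal, while the cells may also make their own. Serum adds a little, mostly latent, to both arms. Any leftover activity would hold the markers in their induced state, so it could explain incomplete recovery but could not create the recovery we see.

Next we ask which cells reach the lysis buffer. Converted cells might detach or be outgrown by cells that never responded, restoring the average without any cell reverting. However, a severalfold fall in bulk E-cadherin means that most of the cells expressing it responded. For the remainder to restore both sets of markers, they would have to dominate the dish within four days. That needs rapid growth alongside lasting arrest or heavy loss of the responders, even after the cytokine has gone. It is possible in a particular line, but it is a strained explanation across six, compared with simple decay of signalling and turnover of transcripts. Cell counts and a look for floating cells would flag it.

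Finally, we divide by GAPDH and β-actin, either of which can respond to TGF-β1. A shifting denominator would push every target in the same direction, though, whereas ours move in opposite directions and then both return. It could distort the fold changes, but it cannot produce this pattern. The time-matched controls also account for culture age and feeding.

We can therefore conclude that four days of TGF-β1 induces an EMT-like transcriptional response that is largely reversible within four days of withdrawal in these cultures, so it mostly depends on continued stimulation. That is a population-level statement about marker RNA. Extending it to proteins, motility, every individual cell or longer exposures would take the corresponding measurements.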